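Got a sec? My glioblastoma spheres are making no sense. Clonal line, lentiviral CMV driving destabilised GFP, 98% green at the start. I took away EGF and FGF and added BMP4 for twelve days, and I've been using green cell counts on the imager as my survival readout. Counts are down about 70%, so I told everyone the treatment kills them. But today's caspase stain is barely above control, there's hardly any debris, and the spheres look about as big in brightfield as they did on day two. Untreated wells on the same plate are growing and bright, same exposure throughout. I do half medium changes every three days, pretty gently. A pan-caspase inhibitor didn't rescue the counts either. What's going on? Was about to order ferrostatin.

Your cells are probably alive but no longer green. BMP4 drives differentiation and arrest, which can shut down CMV, and destabilised GFP then disappears within hours. That fits the unchanged spheres and scant debris, so hold off on ferrostatin.

1. Dissociate treated and control wells, add DAPI and counting beads, and run flow. Plenty of live, GFP-dim cells confirms it. Hoechst and propidium iodide on your imager also works.
2. Stain for GFAP, SOX2 and Ki67 to check differentiation and arrest.
3. Count live nuclei from now on, including a day-zero baseline. Pursue other death pathways only if numbers really fall.

Meanwhile, tell everyone the drop may be reporter loss and killing is unconfirmed.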